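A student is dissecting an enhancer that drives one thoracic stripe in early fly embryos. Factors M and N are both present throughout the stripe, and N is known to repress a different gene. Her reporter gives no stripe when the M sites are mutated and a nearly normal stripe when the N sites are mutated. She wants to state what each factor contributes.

**Question 1. Can she conclude that M activates and N is unimportant?**

No. M might instead stop N from repressing. Removing N sites would then change little, because their effect is already blocked, and removing M sites would let N silence the stripe. Both roles are unresolved.

**Question 2. Should she next deplete M or mutate both sets of sites?**

She should mutate both, since depletion loses the stripe under either explanation. After checking that the edits spare overlapping sites, she should stain all four reporters together and normalize to a co-stained reference. She then calculates N mutant minus wild type, and double mutant minus M mutant.

**Question 3. How should she read those differences?**

A first difference near zero or slightly negative, with a clearly positive second, means that M sites counter repression through N sites, and may also activate. Two positive differences indicate an ordinary repressor opposing an activator. A blank double leaves M a plausible activator, though it could block some other repressor. These roles belong to the sequences until the proteins are independently confirmed.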